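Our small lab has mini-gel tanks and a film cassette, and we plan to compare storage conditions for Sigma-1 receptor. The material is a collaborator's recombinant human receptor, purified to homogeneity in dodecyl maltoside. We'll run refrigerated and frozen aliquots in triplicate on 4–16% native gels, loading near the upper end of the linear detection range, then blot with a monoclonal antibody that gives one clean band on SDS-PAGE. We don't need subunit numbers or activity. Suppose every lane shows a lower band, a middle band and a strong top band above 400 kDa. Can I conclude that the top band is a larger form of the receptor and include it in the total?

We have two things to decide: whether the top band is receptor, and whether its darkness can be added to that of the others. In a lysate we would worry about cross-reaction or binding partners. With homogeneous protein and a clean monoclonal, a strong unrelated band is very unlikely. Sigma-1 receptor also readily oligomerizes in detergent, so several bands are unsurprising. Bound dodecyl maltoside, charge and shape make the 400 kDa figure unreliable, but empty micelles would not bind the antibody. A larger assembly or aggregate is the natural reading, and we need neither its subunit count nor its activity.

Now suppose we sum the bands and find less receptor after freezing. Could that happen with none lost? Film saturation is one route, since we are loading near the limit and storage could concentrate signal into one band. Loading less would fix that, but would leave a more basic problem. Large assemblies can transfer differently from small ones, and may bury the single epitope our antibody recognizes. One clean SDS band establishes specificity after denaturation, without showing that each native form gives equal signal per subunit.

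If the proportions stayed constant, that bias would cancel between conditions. If they changed, would we be misled about storage? We would see the change directly, as signal leaving one band and appearing in another across the triplicates, and that redistribution is itself a storage effect of the kind we want to detect. Each form is being compared with the same form, in the same detergent, with the same antibody. Unequal detection could alter the apparent size of a shift, but a top band that grows at the expense of the others would still mean more receptor in large forms. It only requires us to call the sum total immunoreactive signal, as on any blot, without treating it as an absolute mass. As for the film, the stated load is within the linear range, and each band holds only part of it.

That leaves identity, and a homogeneous preparation contains nothing else in sufficient quantity to explain a strong band. Omitting it would make receptor that had merely assembled seem to have vanished. We can call the top band a larger form of the receptor, whether oligomer or aggregate, include it in the total, and run the comparison as planned.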